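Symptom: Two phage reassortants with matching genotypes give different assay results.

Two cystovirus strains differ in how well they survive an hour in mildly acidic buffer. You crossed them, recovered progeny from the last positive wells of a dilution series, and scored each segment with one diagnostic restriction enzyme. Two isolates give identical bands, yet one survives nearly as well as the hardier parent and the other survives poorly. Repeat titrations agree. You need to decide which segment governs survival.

Likely causes: Identical bands do not establish identical stocks. One well may have had two founders, with the second hidden by poor amplification or weak bands. Alternatively, either isolate may have a mutation outside the restriction sites. Repeating the digests is unlikely to resolve this.

Main fix: Submit both tested lysates and both parents for sequencing of every segment. Check the unprocessed traces for two parental bases at several distinguishing positions, and catalogue other differences. Streak each lysate for single plaques, then retype and retest several. Subclones that differ suggest a mixture, whereas a persistent gap between uniform families suggests mutation.

Supporting check: A stock containing just 20% hardy phage survives only about 0.7 log10 below the hardy parent. Calculate the fraction your result would require as (isolate survival − sensitive parent survival)/(hardy parent survival − sensitive parent survival), using linear values and the isolate's lower confidence bound. Mixture remains plausible unless this clearly exceeds the smallest minority you can detect in prepared parental mixtures.

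Leave the assignment provisional until verified clones from independent crosses, including reciprocal genotypes, agree.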